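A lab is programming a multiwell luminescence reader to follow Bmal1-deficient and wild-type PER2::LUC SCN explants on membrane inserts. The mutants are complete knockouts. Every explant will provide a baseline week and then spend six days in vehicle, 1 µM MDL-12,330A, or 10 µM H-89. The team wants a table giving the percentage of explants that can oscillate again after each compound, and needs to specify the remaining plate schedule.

The schedule follows from what a flat trace can mean. Knockout rhythms depend on coupling between cells, so silence can reflect either lasting damage or an intact network that has not restarted. After these inhibitors, knockouts usually restart only with a second medium change. One change therefore cannot separate those possibilities, whatever the detector. Wild types have cellular clocks and rebound immediately, so they cannot settle it either, nor can a drug's reversibility.

It follows that the plate needs two washouts. Move the inserts into warm, drug-free medium with 0.1 mM luciferin, seal, and read at 36 °C for three to seven days. Repeat the transfer and read for at least another week. Change control wells equally, and keep one knockout group in renewed drug to test handling.

Count repeated, detrended peaks with intervals resembling baseline. With N treated explants, a recovering after the first change, and b more after the second, report 100a/N and 100(a + b)/N. Support for this pattern is limited and its mechanism unknown, so comparing those percentages is your check.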